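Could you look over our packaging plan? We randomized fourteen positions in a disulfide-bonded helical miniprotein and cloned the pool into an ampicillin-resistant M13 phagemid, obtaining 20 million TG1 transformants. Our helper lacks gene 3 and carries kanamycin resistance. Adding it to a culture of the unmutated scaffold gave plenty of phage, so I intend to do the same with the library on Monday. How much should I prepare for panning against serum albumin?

Before choosing a volume, test the library itself. Heavily randomized domains can yield several logs less phage than their parent after superinfection. Released phagemids may enter other producer cells through F pili and spread variants that harm the host, although that explanation is unproven.

Superinfect small cultures of parent, library and an equal mixture. If the library yields well, keep your plan. If the mixture gives far less than half the parent's yield, the library is suppressing production by other cells.

If the library titer collapses, move production into F-negative cells. They have no pili for phage to enter by, so both helper and library must go in as DNA.

1. Transform DH5alpha with your helper DNA, select on kanamycin and make the cells electrocompetent.
2. Grow your TG1 library without helper and purify the plasmid pool.
3. Electroporate the pool into the helper-carrying cells. With N equally abundant clones and T transformants, you retain a fraction 1 − exp(−T/N), so aim for 60 million transformants to keep about 95%.
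4. After recovery, grow overnight at 32°C in a non-baffled flask with 50 µg/mL ampicillin and 70 µg/mL kanamycin.
5. Pellet the cells and titer the supernatant on TG1. Expect 10^10 to 10^11 ampicillin-resistant colony-forming units per mL. Kanamycin-resistant units, representing packaged helper, should be over 1,000-fold fewer.
6. Calculate copies per clone as titer × volume / N. One milliliter should supply 500 to 5,000, enough to pan directly after buffering and blocking. Skip PEG precipitation as a precaution against aggregates.
7. Recover selected phagemids by infecting TG1, purify their DNA and return to step 3.

Sequence the pool before and after packaging to look for lost diversity. Check folding and display separately, since a high titer establishes neither.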